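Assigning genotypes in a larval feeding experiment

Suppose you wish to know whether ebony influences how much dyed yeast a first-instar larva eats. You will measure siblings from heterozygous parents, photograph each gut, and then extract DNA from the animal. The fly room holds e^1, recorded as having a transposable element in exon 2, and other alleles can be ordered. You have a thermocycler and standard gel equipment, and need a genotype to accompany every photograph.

Decide on the allele before crossing anything. Primers flanking the recorded e^1 insertion ought to give an enlarged product or none, but they can give one of wild-type size. You would then call every larva wild type and be wrong about three quarters of them. Adding a transposon primer cannot fix this, because homozygotes keep the supposed wild-type band. Results from different laboratories are mixed, so check your own stock. Such a band does not mean that e^1 is functional or lacks an insertion elsewhere.

If you simply need loss of function, proceed as follows.

1. Obtain e^11, which carries a confirmed deletion of about 500 bp and makes no detectable Ebony protein.
2. Amplify overlapping segments across the gene from homozygous mutant and wild-type adults. Sequence the shortened product to locate the deletion.
3. Set primers outside both breakpoints. With a 900 bp wild-type product, expect about 400 bp from homozygous mutants and both bands from heterozygotes.
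4. Test known heterozygous larvae with your single-animal extraction. Both bands must appear, since the smaller product can outcompete the larger.
5. Outcross to your control background for about six generations, then intercross and check that genotypes approach 1:2:1.
6. If you need to verify the loss, use a western blot. Ebony mRNA can be elevated in e^11, so quantitative RT-PCR could make you discard a good stock.
7. Confirm important feeding effects independently, for example by RNAi, because alleles may differ in their behavioural effects.

If e^1 is essential, amplify across the recorded site in dark homozygous adults. A wild-type-sized band rules out that assay. Follow the chromosome instead with a balancer visible at your larval stage, remembering that many balancers carry ebony mutations. Alternatively, sequence both parental stocks to find a tightly linked polymorphism, and validate it on known genotypes.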